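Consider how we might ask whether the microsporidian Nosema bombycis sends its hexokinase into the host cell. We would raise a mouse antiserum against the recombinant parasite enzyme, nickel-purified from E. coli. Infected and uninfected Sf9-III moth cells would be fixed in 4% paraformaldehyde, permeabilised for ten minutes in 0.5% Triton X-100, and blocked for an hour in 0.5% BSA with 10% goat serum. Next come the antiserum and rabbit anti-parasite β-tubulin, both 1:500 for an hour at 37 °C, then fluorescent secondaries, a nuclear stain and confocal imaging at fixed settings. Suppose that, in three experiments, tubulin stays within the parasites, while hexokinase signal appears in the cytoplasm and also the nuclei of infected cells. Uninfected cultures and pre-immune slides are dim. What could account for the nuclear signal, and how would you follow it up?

An antiserum against parasite hexokinase could recognise the moth enzyme or another host protein. However, that should also stain uninfected cultures, which are dim. Cross-reactivity would therefore require a host protein that is both strongly induced by infection and well recognised by the serum, which is possible but much less likely than detection of the intended antigen. The dim controls also argue against nonspecific serum binding and bleed-through from the nuclear stain.

The enzyme might instead escape from parasites during processing. Paraformaldehyde crosslinks proteins before Triton is added, though, and tubulin remains confined. Tubulin is an imperfect marker for small soluble proteins, but filling the host cytoplasm and nucleus would require extensive, selective leakage from fixed parasites in all three experiments. That is unlikely.

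The best reading is that the parasite secretes hexokinase and some enters the host nucleus. A monomer of roughly 50 kDa could diffuse slowly through nuclear pores over the course of infection, or it could enter using an import signal or a host partner. A regulatory role is plausible, but location alone does not establish one. Follow-up should confirm intranuclear signal with z-stacks and antigen competition, and seek the parasite protein in host nuclear fractions checked for parasite contamination. Tagged hexokinase lacking its signal peptide can then be expressed in uninfected cells. Nuclear accumulation of a fusion too large to diffuse would support active import, while comparing host transcription with nuclear and nucleus-excluded versions would test function.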